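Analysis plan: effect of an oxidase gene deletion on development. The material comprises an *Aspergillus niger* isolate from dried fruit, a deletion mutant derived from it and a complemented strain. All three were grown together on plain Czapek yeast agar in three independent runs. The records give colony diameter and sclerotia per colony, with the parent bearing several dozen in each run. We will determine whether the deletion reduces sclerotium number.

We will analyse the existing counts. Separate induction plates are needed when the parent makes no sclerotia, as with the common laboratory strain, because a defect is then invisible. That case calls for sparse conidia on malt extract agar with 1% Triton X-100, grown for six days at 30°C. Our parent produces dozens on plain agar, so a reduction can already be seen. We will calculate mean sclerotia per colony, compare each derivative with the parent within runs, and report the differences alongside colony diameters, treating runs as the replicates.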